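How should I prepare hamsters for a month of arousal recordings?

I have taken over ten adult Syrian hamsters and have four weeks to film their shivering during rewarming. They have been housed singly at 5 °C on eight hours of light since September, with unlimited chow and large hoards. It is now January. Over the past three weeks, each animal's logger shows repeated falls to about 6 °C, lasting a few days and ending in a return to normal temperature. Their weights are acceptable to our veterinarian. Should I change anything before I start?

Keep the husbandry as it is and start filming.

A four-week deadline would be a problem if you were starting with hamsters that had yet to hibernate. With plentiful food they usually need around three months of cold and short days. In that situation, approved food restriction can shorten the wait to about a month: three weeks of cold acclimation, a starting weight of 115–135 g, and then daily rations of 10 g, 5 g and thereafter 3 g.

Your loggers show that the wait is already over. Every animal is entering deep torpor and rewarming by itself, repeatedly, which is the definition of successful cycling. Restriction serves to advance onset, so here it would add risk with nothing to gain. Leave the food, water and hoards in place, because hamsters eat between bouts.

Use each animal's recent bout lengths to estimate its next arousal, and install the cameras quietly, since disturbance can wake them. Continue logging temperature at least every 90 minutes, check breathing daily for about five minutes, and contact your veterinarian at once if you cannot detect it.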